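A hasty reader, seeing lake water make just as much methane with the inhibitor BES as without it, would rule out methanogens. But in oxygenated water BES can also stimulate production, possibly through photosynthetic bacteria, and that could conceal the inhibition. Subtraction gives you everything a drug does, added together under one name.

Now try a budgeting problem.

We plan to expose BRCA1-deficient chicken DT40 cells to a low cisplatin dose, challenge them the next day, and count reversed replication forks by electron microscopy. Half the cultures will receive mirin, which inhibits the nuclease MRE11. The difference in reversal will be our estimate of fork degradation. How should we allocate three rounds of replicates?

Here is another subtraction, and repeating it only sharpens the sum of the drug's effects. Our BES is mirin, and our second process is repriming, in which forks skip damage and leave gaps. In pre-dosed human cells, mirin suppresses detectable gaps and may push those forks into reversal. We should suspect that in chicken cells too. The lake estimate comes out too low, but ours would be too high, since newly reversed forks would count as saved ones.

So mirin rescue, however reproducible, can't separate degraded forks from forks that rarely reversed. Spend each round on four mirin-free samples: deficient and proficient cells, with and without the pre-dose. Score gaps in all of them, and measure degradation on matching DNA fibers. If pre-dosing leaves tracts intact, adds gaps and lowers reversal even where forks are protected, conclude that formation has probably fallen.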